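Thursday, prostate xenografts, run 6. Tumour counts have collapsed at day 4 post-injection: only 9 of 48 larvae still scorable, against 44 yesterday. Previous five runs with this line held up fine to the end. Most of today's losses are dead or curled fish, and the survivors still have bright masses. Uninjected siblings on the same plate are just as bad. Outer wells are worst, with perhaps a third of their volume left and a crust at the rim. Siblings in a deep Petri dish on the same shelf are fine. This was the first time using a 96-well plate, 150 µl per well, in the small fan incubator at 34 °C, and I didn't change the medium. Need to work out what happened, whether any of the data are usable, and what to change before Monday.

This is almost certainly evaporation. Outer wells at a third of their volume mean roughly threefold concentrated salts and waste, with very little depth to swim in. Uninjected siblings dying too argues against the cells or injection, and the healthy Petri dish clears the clutch and general incubator temperature. Fouling in unchanged medium probably added to it. To confirm, I'll map deaths against remaining volume today, and photograph the plate before touching it.

Run 6 can't be used for day 4 growth or survival. The nine survivors are a stressed, selected group, and their bright masses only show that the graft persisted. Early images can support injection quality and initial engraftment, but day 3 is suspect because the wells were already drying. I'll log it as a husbandry failure, keep it out of the pooled analysis, and euthanise the remaining larvae after a last image.

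For Monday, the safest option is to return to the format from runs 1 to 5. If I need individual tracking, I'll use 24-well plates with 1 to 2 ml per well, or 48-well plates with about 1 ml. Either goes lidded into a loosely closed box with wet towels, away from the fan, with half the medium replaced daily using prewarmed E3. If it has to be 96 wells, I'll use the inner 60 at 250 µl, fill the perimeter with water, and randomise groups across positions. Any evaporative loss should be replaced with deionised water before the medium change, since topping up with E3 leaves the extra salt behind.

Tonight I'll set up a dummy plate in the box, weigh it, and reweigh it tomorrow and Monday, with a thermometer in water alongside to check that it really sits at 34 °C. Losing under about 5% of the liquid a day, with edge wells matching the centre, is good enough. Otherwise I'll use deep dishes for run 7.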